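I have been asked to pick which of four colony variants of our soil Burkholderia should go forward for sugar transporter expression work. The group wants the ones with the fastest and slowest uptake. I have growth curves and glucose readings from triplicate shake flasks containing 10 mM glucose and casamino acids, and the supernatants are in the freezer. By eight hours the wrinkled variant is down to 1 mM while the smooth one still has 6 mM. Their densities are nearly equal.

Those two look like the obvious picks, but why would over twice the sugar give no extra cells? Aerated Burkholderia can oxidize glucose to gluconate, which stays in the medium with all six carbons and escapes our assay. I might be ranking oxidation.

Searching the genome for glucose dehydrogenase won't settle this. Even with none annotated, from about a third to nearly all of the glucose can accumulate as gluconate and be used only later. That range rests on narrow evidence, and variants differ, so I need measurements.

I'll thaw the whole series, including uninoculated medium, assay gluconate enzymatically and check for 2-ketogluconate. For each flask I'll calculate S = glucose + gluconate + any 2-ketogluconate in mM, then carbon consumed = 6 × [S(0) − S(t)] mmol/L.

Suppose the wrinkled culture holds 8 mM gluconate and the smooth one 3 mM. Both would have S = 9 mM and identical consumption.

I'll choose variants by how fast S falls relative to biomass, provided the differences exceed replicate scatter. Until then, I can report only glucose disappearance.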